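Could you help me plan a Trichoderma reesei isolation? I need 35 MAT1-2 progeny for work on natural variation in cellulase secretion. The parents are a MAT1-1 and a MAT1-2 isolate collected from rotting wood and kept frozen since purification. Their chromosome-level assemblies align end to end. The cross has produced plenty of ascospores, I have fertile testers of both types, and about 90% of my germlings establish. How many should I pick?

Both your parents are wild isolates with matching chromosomes, so 1:1 is a reasonable planning ratio.

Mating types can become lopsided when a parent is a heavily mutagenized, rearranged production strain such as RutC30. Some meiotic products then die, and one type may make up only about a quarter of the survivors, even if it is enriched among good secretors. Such crosses must be sized from their own unselected progeny. Your strains have no such history, so you need neither a separate pilot nor an allowance for that shortage.

1. Set p = 0.5. On average, 35 MAT1-2 progeny will require 35/0.5 = 70 viable isolates.

2. Allow for ordinary sampling variation, because exactly 70 would leave you short nearly half the time. For about 95% assurance, take the smallest n satisfying np − 1.645√(np(1−p)) ≥ 34.5. This gives 85 isolates.

3. Allow for losses during purification. Dividing 85 by your establishment rate of 0.9 and rounding up gives 95 germlings.

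4. Spread about 30 ascospores per water-agar plate, and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium. Four plates should suffice if germination is good, but pour a couple of extras and freeze the remaining spores.

5. Pick every germling on each plate you use, finishing the last plate even if that takes you past 95. This prevents you from favouring fast growers.

6. Purify the isolates and cross each with both testers. Those that fruit with the MAT1-1 tester are your MAT1-2 strains.

7. Compare the observed fraction and its binomial interval with 0.5. At this sample size, the 95% interval extends about 11 percentage points either way, so a split such as 45:55 is unremarkable.

You can go ahead with about 95 germlings in a single batch.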